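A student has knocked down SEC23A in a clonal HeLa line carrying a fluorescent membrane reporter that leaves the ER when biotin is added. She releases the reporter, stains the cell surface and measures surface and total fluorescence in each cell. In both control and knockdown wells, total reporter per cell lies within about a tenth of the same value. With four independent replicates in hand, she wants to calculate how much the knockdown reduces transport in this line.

A hasty pooled estimate would understate the defect if cargo loads varied widely, since SEC23B probably covers light loads and mainly the brightest cells fall behind.

Write a cell's transport as T(L), where L is its load. The knockdown effect is then R(L) = T_knockdown(L) / T_control(L). Here every cell has practically the same L, so there is only one R to estimate, and pooling hides nothing.

She should divide surface by total signal after background subtraction, take R = knockdown median / control median in each replicate, and report 100 × (1 − R) as the percentage inhibition at this line's load.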